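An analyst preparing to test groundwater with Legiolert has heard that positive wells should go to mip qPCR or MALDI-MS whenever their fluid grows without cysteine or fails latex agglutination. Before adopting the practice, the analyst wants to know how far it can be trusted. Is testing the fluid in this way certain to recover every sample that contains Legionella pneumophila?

It is not certain, but either method largely recovers the missed positives. In Southern Nevada groundwater, some Legiolert wells containing L. pneumophila grow sparsely on cysteine-free BCYE and are negative with Oxoid latex; assume the same is possible elsewhere. Those two tests therefore cannot safely exclude the species, whereas qPCR and MALDI-MS identify it independently of both traits. Hold the sample as presumptive, pellet 1 mL from a large positive well, and apply either method without isolating colonies. If that well does not confirm, test more positive wells before rejecting the sample.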